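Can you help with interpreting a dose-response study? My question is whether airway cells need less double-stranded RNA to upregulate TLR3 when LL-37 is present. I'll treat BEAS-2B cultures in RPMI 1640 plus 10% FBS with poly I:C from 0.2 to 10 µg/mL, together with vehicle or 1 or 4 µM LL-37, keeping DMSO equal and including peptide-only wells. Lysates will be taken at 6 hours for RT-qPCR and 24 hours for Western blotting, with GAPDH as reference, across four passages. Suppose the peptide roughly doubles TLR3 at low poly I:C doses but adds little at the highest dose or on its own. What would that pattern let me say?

Both readouts measure TLR3 relative to GAPDH, so I would ask whether membrane damage by LL-37 could raise that ratio without any sensitisation. It would have to halve GAPDH selectively or induce TLR3 through stress. At 1–4 µM in 10% serum, which binds much of the peptide, substantial damage is unlikely. It should also show in the peptide-only wells, which barely move. Steady GAPDH Ct values and intact monolayers in the combination wells would cover the remaining possibility. Without a real interaction, the curves would essentially overlap.

The convergence at the top could reflect a response ceiling or too little peptide for the RNA. At 10 µg/mL, poly I:C carries roughly 30 µM negative charge, against about 6–24 µM net positive charge from LL-37. That affects the explanation for the top dose, but leaves the low-dose result intact.

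You could say that LL-37 sensitises BEAS-2B cells to poly I:C, so less is needed for a given TLR3 increase, with little effect alone or at the highest dose. Estimate the dose saving from the horizontal shift between curves, since doubling the response needn't mean halving the dose. Whether this reflects better uptake, and which RNA sensor drives it, remains open.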